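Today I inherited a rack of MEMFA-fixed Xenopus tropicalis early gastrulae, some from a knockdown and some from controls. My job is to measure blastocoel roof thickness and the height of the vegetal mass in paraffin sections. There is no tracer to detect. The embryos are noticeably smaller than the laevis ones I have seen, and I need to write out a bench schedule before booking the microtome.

My instinct says that anything so tiny needs just half an hour of xylene and would turn brittle with more. But these are full of yolk, and longer clearing is reported to help yolky Xenopus stages section well. I will therefore follow 24 hours of 70% ethanol with an hour of absolute ethanol, an hour of isopropanol, **12–16 hours of xylene**, and an hour of wax at 65°C. The evidence is only qualitative, and I cannot assume it covers tropicalis, so I will check spare controls for retained yolk and unbroken roofs first.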